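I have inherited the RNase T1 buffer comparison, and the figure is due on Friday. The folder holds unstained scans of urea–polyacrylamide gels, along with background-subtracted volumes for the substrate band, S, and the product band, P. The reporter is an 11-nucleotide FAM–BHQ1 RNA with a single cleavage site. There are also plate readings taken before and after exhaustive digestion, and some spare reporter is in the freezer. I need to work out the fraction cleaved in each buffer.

Ordinarily I would multiply S by the plate's fold increase, but that assumes quenching survives the run. BHQ1 can mostly stop working in these gels, probably through a chemical change, leaving intact reporter upwards of half as bright as product. I would be inflating the leftover substrate and badly undercounting cleavage.

I cannot assume how much quenching this reporter retains, so I will run matched amounts of undigested and exhaustively digested stock under the original gel conditions. Their band ratio, digested over undigested, gives me f. Then I will report P/(P + f × S) for each buffer.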